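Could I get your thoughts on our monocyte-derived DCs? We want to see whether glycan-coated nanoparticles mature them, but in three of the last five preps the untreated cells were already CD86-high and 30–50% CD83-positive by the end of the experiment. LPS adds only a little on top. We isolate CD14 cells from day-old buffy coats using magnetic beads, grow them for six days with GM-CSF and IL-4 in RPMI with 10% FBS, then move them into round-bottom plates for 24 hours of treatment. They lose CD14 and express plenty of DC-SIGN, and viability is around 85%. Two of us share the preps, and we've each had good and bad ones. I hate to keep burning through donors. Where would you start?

I'd start with the day 6 transfer. Pipetting and breaking up clusters can mature DCs, and crowding in round-bottom wells may add to it. Your differentiation sounds fine, and LPS probably adds little because the cells are already activated.

These are the causes I'd consider, in order:

1. Handling is the likeliest. Differentiate directly in flat-bottom assay plates at about 1 million cells/mL, feed gently on day 3, and add treatments on day 5 or 6 in a small volume, keeping GM-CSF and IL-4 present.
2. Serum or endotoxin could explain the intermittent pattern. Compare your five preps against FBS lots, cytokine aliquots and bead buffer, especially any BSA. Replace whatever tracks with failure, and reserve one low-endotoxin FBS lot.
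3. Day-old buffy coats vary. Record their age and transport temperature, and remove platelets with two or three spins at 120 to 200 × g for 10 minutes.

One donor can help separate these. Split the monocytes between current reagents and fresh ones with a different FBS lot. In each arm, stain one well on day 6, leave one undisturbed until day 7, and transfer one as usual. Give duplicate day 7 wells 100 ng/mL LPS for the final 24 hours, then read CD83, CD86, HLA-DR and viability.

If only transferred cells mature, it's the replating. If only the current reagents give high background, replace them. If everything is high on day 6, check your staining with Fc block and dead-cell exclusion, then try same-day blood. I'd aim for under about 10% CD83-positive cells, since immature DCs already express some CD86.

To save donors, freeze spare monocytes and check CD83 before committing each prep. Also test your nanoparticles for endotoxin with a spike-recovery control, and include uncoated particles. Save the supernatants and add a particles-plus-LPS condition, because DC-SIGN ligands often modify cytokine responses without causing maturation themselves.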